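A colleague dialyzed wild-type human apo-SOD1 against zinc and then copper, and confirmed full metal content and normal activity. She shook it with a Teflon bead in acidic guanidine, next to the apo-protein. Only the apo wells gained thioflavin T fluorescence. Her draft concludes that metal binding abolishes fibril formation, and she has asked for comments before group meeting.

Hold that conclusion until she has compared her sample with never-stripped SOD1 of measured metal content, in both aggregation and maleimide-PEG labeling. Fewer upward band shifts on SDS-PAGE would reveal lost thiols. Copper can permanently oxidize cysteine during reloading without spoiling either of her quality checks, so the protection may be exaggerated. She should also remove the metals again. Preserved thiols and returning aggregation would justify crediting the metals. Failing that, she should compare never-stripped with apo-protein. For now, she can report no fluorescence increase, with binding and modification still undistinguished.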